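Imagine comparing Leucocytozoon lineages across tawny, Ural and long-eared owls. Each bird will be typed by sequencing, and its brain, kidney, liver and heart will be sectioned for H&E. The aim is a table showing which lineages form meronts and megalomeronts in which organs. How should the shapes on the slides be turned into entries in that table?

The natural first move is to enter every thick-walled, subdivided body as a megalomeront. To see why that falls short, consider how the image arises.

A Leucocytozoon megalomeront occupies one enlarged host cell, whose nucleus becomes the central body. A slice that misses the nucleus shows only a wall around cytomeres. Now slice a blood vessel packed with apparent meronts. It also shows a wall around rounded bodies, with no central body. One profile therefore has two possible origins, and merging them could distort differences between lineages.

The second origin is known for lSTAL5 in very few tawny owls, chiefly from morphology in brain and from a lone actin-stained cluster in kidney. Its reach beyond that is unclear, so check every host and lineage alike. The steps follow from what each origin predicts.

1. Haemoproteus megalomeronts also have thick walls and no central body. In coinfections, apply genus-specific probes to separate sections, requiring labeled positive controls and a reaction with one probe. This establishes genus only.
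2. Vessels can have smooth muscle around them. Stain an adjacent section for smooth muscle actin with clone 1A4 at 1:500, after 20 minutes in pH 6.0 citrate at 97 °C. Confirm that normal vessels label, and read the wall and its encircling layers, excluding neighboring capillaries.
3. Vessels have linings, carry erythrocytes and branch, so look for each. Require agreement with the stain, because ruptured megalomeronts can contain blood and their own actin pattern has yet to be worked out.
4. A missed nucleus should lie in another plane, so search further H&E levels.

The table thus needs three categories for these bodies. Enter a central body within one enlarged cell as a megalomeront. Enter actin positivity with vascular features and no central body as an intravascular cluster consistent with meronts. Enter all others as undetermined.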